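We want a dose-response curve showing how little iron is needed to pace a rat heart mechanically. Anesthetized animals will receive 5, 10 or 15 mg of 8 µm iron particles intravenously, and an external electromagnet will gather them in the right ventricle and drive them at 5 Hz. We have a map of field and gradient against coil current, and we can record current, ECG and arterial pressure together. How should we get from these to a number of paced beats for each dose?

The beat count reflects dose only if the waveform can excite the heart, so derive the waveform from how a beat arises.

A particle feels a pull of roughly F = m × dB/dz, where m is its magnetic moment. If it is loose, that pull accelerates it into the wall. If it is already pinned, it merely presses harder. Excitation appears to depend on impact and rapid deformation, so a calculated force cannot establish capture.

Each beat therefore needs a preceding release, which requires both zero field and time to loosen. A modest holding current denies the first, and a short gap denies the second. Either retains the iron but could flatten your whole curve to nearly zero. The field must be off for most of each cycle, even though some particles will wash away. This leads to the following procedure.

1. Collect under steady current during injection and for 30–60 seconds afterward, at about 0.2 T and 42 T/m.
2. Change to square pulses at twice that current for 40 ms. The period is 1000/5 = 200 ms, which leaves 160 ms at zero.
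3. Confirm zero on the measured current, and use a low-coercivity core so that the field vanishes too. Each edge takes roughly inductance × current change / driver voltage, and about 20 ms is adequate.
4. Count synchronized arterial pressure beats, since the pulses distort the ECG. At 15 mg, expect several seconds to about twenty seconds of capture.
5. Plot that count against dose, keeping the waveform fixed.

Fading probably reflects washout, which you can check in unwashed cryosections of hearts frozen before and after pacing with a magnet in place. The impact mechanism is inferred and this timing is not a proven optimum, so confirm capture at 15 mg before interpreting failure at lower doses.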